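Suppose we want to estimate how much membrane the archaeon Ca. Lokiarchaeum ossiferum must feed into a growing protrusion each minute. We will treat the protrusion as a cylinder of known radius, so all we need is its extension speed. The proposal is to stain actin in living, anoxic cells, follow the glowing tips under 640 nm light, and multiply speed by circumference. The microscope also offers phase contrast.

Any error in speed passes straight into your membrane estimate. In this organism, SiR-actin and FastAct_X leave you almost nothing to follow. Original FastAct does reveal actin in bodies and protrusions, but growth in those movies runs at something like half the unstained rate. You would miss about half the membrane demand.

So use FastAct to show where actin lies. Get the speed, v, from unstained, anoxic cells on uncoated glass by phase contrast, and calculate area per minute as 2πrv, where r is the radius.

A student asks, "Can I trust that without knowing what slows them? And what if I can't follow enough tips without fluorescence?"

Yes, because unstained imaging removes both probe and excitation light. Rescuing the fluorescent rates is less certain. Split one culture into FastAct and solvent-only portions, incubate equally, and measure the tips you can see by phase contrast, with and without 640 nm light. If slowing tracks the probe, try less probe. If it tracks the light, cut exposure, and if it needs both, reduce either. Then measure again. Until the rates match unstained cells without excitation, put only unstained speeds into the formula.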